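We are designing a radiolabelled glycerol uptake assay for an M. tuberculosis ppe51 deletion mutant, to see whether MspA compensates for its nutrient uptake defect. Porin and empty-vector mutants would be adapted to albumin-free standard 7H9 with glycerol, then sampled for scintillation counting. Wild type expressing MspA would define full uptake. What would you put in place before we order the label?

The usual approach treats a healthy wild-type porin control as proof that the medium suits the mutant too, but that inference can fail. An MspA-expressing M. tuberculosis eccD5 knockdown lags in this medium even unrepressed, while wild type with MspA grows normally. Either zinc or copper at the 7H9 level inhibits that knockdown, whereas iron does not. Whether your ppe51 mutant behaves similarly is an open question. If it does, unhealthy cells could make restored transport look incomplete.

Run unlabelled growth curves first. Compare standard base with a self-made one lacking zinc sulfate, copper sulfate, ferric ammonium citrate and sodium citrate, both with 0.5% glycerol and 0.01% tyloxapol. Taking out only copper would leave zinc sensitivity undetected. Include all three strains under matched antibiotics.

Your deletion has no unrepressed state, and its vector version may grow poorly on glycerol anyway, so judge the porin mutant against wild type within each medium. If its relative growth is the same in both, use standard base. If it falls short only in standard base, adapt and assay every strain without added zinc or copper.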